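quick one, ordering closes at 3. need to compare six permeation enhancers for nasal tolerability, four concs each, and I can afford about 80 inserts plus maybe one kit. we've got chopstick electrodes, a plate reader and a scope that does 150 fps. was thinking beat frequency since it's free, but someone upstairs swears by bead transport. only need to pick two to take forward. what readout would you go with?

I'd use TEER recovery as the main readout and buy an LDH kit. Enhancers are expected to lower resistance, so what separates them is whether the barrier comes back without cell death. Beat frequency can look normal on a badly damaged insert, and bead transport is too variable for three replicates.

Six compounds at four concentrations in triplicate takes 72 inserts, leaving five for vehicle and three for Triton lysis as your maximum LDH control. Space the concentrations around each compound's intended working level. Read baseline TEER, dose apically for 30 to 60 minutes, wash, then read immediately and at 4 and 24 hours, keeping volume and temperature constant. Measure LDH in the recovered dosing solution and 24-hour samples. Spike each enhancer into some lysate too, since surfactants can interfere with the assay.

Take the free movies at baseline and 24 hours, scoring active area as well as frequency. Largely dead tissue can still register as active, so high LDH with no TEER recovery is a fail whatever the movie shows. Save beads for the two finalists, or for gels and mucoadhesives that could physically slow clearance.

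Pick the two that return to roughly 80% of baseline TEER or better, with near-vehicle LDH and preserved active area, at a concentration that actually enhances permeation. Otherwise you risk choosing the two weakest.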